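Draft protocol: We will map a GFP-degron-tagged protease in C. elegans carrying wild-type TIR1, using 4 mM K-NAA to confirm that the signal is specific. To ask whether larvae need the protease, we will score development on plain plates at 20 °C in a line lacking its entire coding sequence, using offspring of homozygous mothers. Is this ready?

Comments: Maternal protein often hides a larval requirement, but these mothers have none to contribute.

One inducer, a fading signal and a possible negative make a familiar combination. When a verdict depends on chemically triggered removal, it can change with the chemical: IAA sometimes arrests a strain that K-NAA doesn't, for reasons unknown.

Your developmental test involves no induced removal, though. The gene is absent, so the choice of auxin cannot affect the verdict. K-NAA serves only to identify the fluorescence. Proceed as drafted.

1. Image the tagged strain with and without K-NAA, allowing at least two hours.
2. Synchronize deletion and wild-type larvae.
3. Score at least 100 of each daily through day four.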